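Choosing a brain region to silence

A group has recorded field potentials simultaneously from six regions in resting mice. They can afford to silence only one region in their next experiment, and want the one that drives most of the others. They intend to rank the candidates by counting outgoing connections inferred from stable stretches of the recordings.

Suppose region X drives Y through its square. For symmetric, zero-mean X, Cov(X, X²) = 0, so linear models may recruit other regions as proxies. Phase shuffling destroys proxy relationships too, making false links significant throughout the network. Your top-ranked region could therefore be a bystander.

Before ranking, compute both partial directed coherence and partial mutual information on mixed embedding (PMIME). If the former is much denser and disagrees strongly, rank by PMIME, unless coupling is frequency-specific, where PMIME can fail. Evidence is mixed, so check rankings on simulated networks.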